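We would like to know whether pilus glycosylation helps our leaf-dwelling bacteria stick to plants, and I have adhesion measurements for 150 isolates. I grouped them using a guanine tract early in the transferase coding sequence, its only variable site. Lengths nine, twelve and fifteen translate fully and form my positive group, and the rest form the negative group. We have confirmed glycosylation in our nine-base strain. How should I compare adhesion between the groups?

Fix the groups first. Twelve and fifteen add residues, which can inactivate a transferase despite an intact frame. Inactive isolates in your positive group could hide a real adhesion difference.

Compare nine-base isolates with frameshifted ones, accounting for relatedness, and treat twelve and fifteen as missing. Evidence for this sensitivity is limited to one enzyme, so test yours. Run mass spectrometry on pilin from several independent isolates per length, including active and frameshifted controls, and reconfirm their tracts. Add consistently modified lengths to the positives and consistently unmodified ones to the negatives, then repeat the comparison.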